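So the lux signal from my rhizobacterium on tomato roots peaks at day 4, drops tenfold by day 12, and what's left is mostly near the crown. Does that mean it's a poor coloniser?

No, not on that evidence. Lux reports metabolic activity as well as cell number, because light production needs energy and oxygen. An early peak followed by fading is common even in good colonisers.

There are three explanations worth separating, likeliest first.

1. The cells are still there but less active. They grow quickly on exudates at first, then slow down and dim as that part of the root matures. Counts will hold up while light per cell falls, in which case use CFU to measure colonisation and lux to show activity.
2. The population really has fallen or stayed near the inoculation site. Many strains applied to seeds or seedlings fail to keep up with the growing tip. Counts will drop along with the light, especially on lower roots. If you need better coverage, try a drench or a second inoculation.
3. The reporter is being lost, which is mainly a concern if it is on a plasmid. You will recover dark colonies of your strain, and the fix is a chromosomal copy, such as mini-Tn7 lux.

One experiment will distinguish these. At days 4, 8 and 12, image five or six plants with fixed settings, then cut the roots into crown, middle and tip sections. Weigh them, homogenise in buffer and plate dilutions on medium that doesn't select for the reporter. In nonsterile soil you will need an independent marker, such as rifampicin resistance. Compare light with CFU for each section, and image the plates to count dark colonies.

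Record CFU both per section and per gram, since root growth alone can dilute a stable population. Roughly 10^5 to 10^6 CFU per gram of fresh root at day 12 would be respectable in soil, with more expected in sterile systems, though a known coloniser alongside is the best benchmark.

When imaging, expose the roots evenly and keep them moist but not waterlogged. Soil blocks light, which can make the crown look disproportionately bright.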